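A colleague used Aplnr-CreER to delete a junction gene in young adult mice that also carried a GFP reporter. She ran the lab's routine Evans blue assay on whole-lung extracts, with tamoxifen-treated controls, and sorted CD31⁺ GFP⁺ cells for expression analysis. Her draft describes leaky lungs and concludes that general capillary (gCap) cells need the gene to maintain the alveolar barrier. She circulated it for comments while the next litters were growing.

Find out which vessels leak before assigning the defect to gCap cells. This driver also acts in subsets of veins and arteries, large ones included, so the gene can be lost there too. Such cells make up only about 4% of the label in tissue, although the finest vessels may escape counting. A small population can still dominate a phenotype, and Lats1/2 loss with this driver causes mainly venous lesions. Dye extracted from a whole lung carries no record of where it escaped.

In the next litters, use a fixable tracer and examine sections from mutants and controls. Classify vessels by anatomy as arteries, capillaries or veins, paying particular attention to the small branches entering and leaving the capillary bed. Score GFP and escaped tracer for each class. Do not define capillaries by Gpihbp1 or Npr3, which also appear in labeled venules.

The expression data have the same weakness, and their purity has not been measured. Repeat the collection as follows:

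1. Start from single, living CD31⁺ GFP⁺ cells lacking CD45, EpCAM and Ter119.
2. Add CD157 to reject venous cells and Kit to favor gCap cells, using fluorescence-minus-one controls. Treat both as provisional.
3. Collect the CD157⁻ Kit-high cells, the rejects and the unsplit population from each genotype.
4. Confirm that Aplnr is retained and that Slc6a2, Amigo2 and Gja5 are depleted. Running cells through the sorter again shows only that they meet the gates.
5. Restrict the gates further while depletion improves and yield allows.

Leaky lungs may be injured, and activated gCap cells can lower Kit while keeping GFP. Check that the mutant rejects do not contain the very cells of interest, ideally by single-cell sequencing.

For now, the draft supports a requirement in Aplnr-lineage endothelium. The narrower claim needs evidence that the capillaries themselves leak.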